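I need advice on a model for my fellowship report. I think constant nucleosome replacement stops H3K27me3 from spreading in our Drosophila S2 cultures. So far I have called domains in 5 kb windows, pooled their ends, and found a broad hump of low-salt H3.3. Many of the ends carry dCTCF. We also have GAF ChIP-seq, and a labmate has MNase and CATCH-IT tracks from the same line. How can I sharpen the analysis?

A quick write-up would claim fast replacement at dCTCF boundaries, where it is probably slower than in adjacent chromatin. H3.3 peaks there while new-histone labeling dips, so your labmate's CATCH-IT track must decide the direction.

1. Remap the ends, because 5 kb windows blur narrow features. Bin input-normalized H3K27me3 at 200 bp and compute T = (L − R)/√min(L, R) from the left and right means, floored above zero. Find candidates with 4 kb flanks, thresholding against resampled bins, then maximize |T(4 kb) × T(600 bp)| within each.
2. Point every euchromatic side the same way, and split boundaries by proteins bound within 1 kb. Pooling conceals opposing patterns.
3. Overlay H3.3, CATCH-IT and nucleosome density. Compare the H3.3 summit, expected about 200–600 bp into euchromatin, with its flanks.
4. Test whether any labeling dip remains after allowing for nucleosome depletion.
5. Confirm that H3.3 and labeling climb together at GAF sites, and include non-boundary dCTCF sites for comparison.

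The expected dip rests on averaged profiles from one line, and its size is not established. Neither outcome would show what stops spreading.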